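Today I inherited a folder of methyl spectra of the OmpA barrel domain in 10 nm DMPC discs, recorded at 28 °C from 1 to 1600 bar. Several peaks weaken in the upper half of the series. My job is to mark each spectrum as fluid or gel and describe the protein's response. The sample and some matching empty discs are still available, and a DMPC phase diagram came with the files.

These data arise as pressure packs the lipid chains until they gel, which weakens their NMR signals and changes the protein's surroundings. But the protein also changes the lipids. Its rough surface hinders ordering, and in a disc this small no lipid is far from it.

The protein-free estimate is 60 × (28 − 25) = 180 bar. One barrel can add about 600–650 bar, moving the midpoint to around 800 bar. Using the enclosed diagram could therefore make me mislabel over a third of the pressure range.

Since that correction comes from a single system, I will run proton spectra on both samples in 100 bar steps, with 15 minutes to settle. My labels will follow the loaded sample's acyl-chain inflection, provided warming raises it and a low-melting unsaturated analog removes it. A smooth decline would not be enough.

Above the transition, I will write “outer lipids gelled, inner two shells probably fluid-like,” noting that this distinction comes from scaffold-free simulations. Before blaming relaxation for the fading methyls, I will search for second peaks gaining their intensity.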